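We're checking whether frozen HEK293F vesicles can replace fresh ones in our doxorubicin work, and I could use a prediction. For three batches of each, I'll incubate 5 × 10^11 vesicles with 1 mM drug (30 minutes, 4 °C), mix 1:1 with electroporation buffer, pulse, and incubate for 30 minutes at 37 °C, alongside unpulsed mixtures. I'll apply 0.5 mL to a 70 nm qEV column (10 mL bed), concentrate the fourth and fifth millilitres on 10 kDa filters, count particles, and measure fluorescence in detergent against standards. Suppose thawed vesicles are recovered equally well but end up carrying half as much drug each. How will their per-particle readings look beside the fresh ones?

Your reading is the drug in the collected fractions divided by the particles in them. With equal recovery, it will follow the true loading unless a substantial amount of unencapsulated drug comes along too. That is worth considering, because you apply roughly 250 nmol of doxorubicin to the column and the vesicles will hold only a small share. Carryover would add a similar amount to both groups and pull their ratio towards one. To turn a true ratio of 0.5 into 0.67, for example, it would have to equal half the cargo of the fresh vesicles.

Your purification makes that unlikely. A 10 mL bed has a void volume of roughly 3 mL, so the fourth and fifth millilitres contain the early vesicle peak. Doxorubicin, at about 540 Da, enters the pores fully and emerges at around a whole bed volume, or later if it sticks to the resin. Even its small stacked complexes are far too small to travel with vesicles. Your sample is only 5% of the bed volume, so the drug band starts narrow and should stay several millilitres behind your collection window. Any dissolved trace that does arrive can pass through the 10 kDa membrane, so that step enriches the vesicles further relative to free drug.

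The detergent releases the cargo and relieves self-quenching, so fluorescence read against standards in the same detergent should be proportional to the amount carried. The unpulsed mixtures will show how much drug associates with vesicles passively, and therefore how much the pulse adds.

The thawed vesicles should read about half as much doxorubicin per particle as the fresh ones, within batch and counting variation, with similar particle counts in the two groups.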